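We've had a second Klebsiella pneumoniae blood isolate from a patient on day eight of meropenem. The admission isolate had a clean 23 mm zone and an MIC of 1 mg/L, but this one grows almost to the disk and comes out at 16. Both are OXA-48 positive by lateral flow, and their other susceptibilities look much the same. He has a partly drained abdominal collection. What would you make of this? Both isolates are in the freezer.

This is most likely the same strain with reduced permeability, selected by meropenem in the collection. OXA-48 hydrolyses meropenem weakly, but loss or alteration of OmpK36, especially if OmpK35 is already absent, readily takes the MIC from 1 to 16 mg/L. Increased blaOXA-48 copy number is the next possibility, and the two can coexist. A second strain is less likely given the matching susceptibilities.

Report it as resistant and phone the clinical team today. He needs repeat imaging with a view to further drainage, follow-up blood cultures and a change from meropenem, which can fail against OXA-48 producers even when they test susceptible. The usual choice is ceftazidime-avibactam, 2.5 g every eight hours over two hours, adjusted for renal function, plus metronidazole for the collection. Test it now without delaying the switch, and check that your lateral flow covered NDM, VIM and IMP, since a metallo-enzyme would call for adding aztreonam. Cefiderocol is a fallback if susceptible, but vaborbactam and relebactam do not usefully inhibit OXA-48. Update infection control too.

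To establish the mechanism, revive both isolates with minimal passage, repeat broth microdilution side by side and sequence the pair. A difference of a handful of SNPs supports evolution within the patient, whereas unrelated genomes should prompt a search for a source. Compare ompK35 and ompK36, including their promoters, and blaOXA-48 read depth relative to the chromosome. A porin gene split across contigs often signals an insertion sequence, which PCR across the gene or long reads will resolve.

Without sequencing, passage the second isolate without drug for five to ten days and retest. Stable resistance favours a porin mutation, while a falling MIC suggests amplification. Population analysis of the admission isolate on 0.5 to 16 mg/L meropenem would show whether it readily yields resistant subpopulations, which a clean zone cannot exclude. For a simpler first look, repeat its meropenem disk, read at 18 to 20 hours and reincubate to 40, since inner colonies of OXA-48 producers can be invisible overnight. A susceptible control's zone should stay clear for the same period. Compare any colonies' MICs with the parent's, as late growth may just reflect local drug breakdown. Ask for fresh drain fluid too, and test several colonies, as both populations may still be there.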